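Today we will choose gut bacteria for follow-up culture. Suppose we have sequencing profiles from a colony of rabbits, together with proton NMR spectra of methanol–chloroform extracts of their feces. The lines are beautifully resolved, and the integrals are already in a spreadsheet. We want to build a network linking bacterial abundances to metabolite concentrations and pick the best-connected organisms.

Before correlating anything, look underneath those lines. Such extracts can retain a variable hump at 1–5 ppm, lifting many integrals together. Any bacterium tracking that hump becomes a false hub, and normalization will not rescue you.

So ultrafilter your samples at 3 kDa, or filter representative aliquots and use them to tune a subtraction. At every point, take away the lowest value within 175 Hz either way, then rezero. Adjust that distance to match the filtered baselines, apply it everywhere, drop the water region, and rebuild your spreadsheet. This correction is only lightly validated, so confirm important links in filtered material.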